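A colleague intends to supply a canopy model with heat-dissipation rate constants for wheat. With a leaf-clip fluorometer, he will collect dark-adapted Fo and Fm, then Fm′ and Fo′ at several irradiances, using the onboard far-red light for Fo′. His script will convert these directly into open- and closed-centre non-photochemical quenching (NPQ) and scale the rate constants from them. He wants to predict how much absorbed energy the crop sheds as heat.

These signals are produced by a weak measuring beam, and they follow its intensity as well as the state of the leaf. Onboard far-red can increase that intensity slightly. If it does so in his fluorometer, Fo′ will be too high, and the model will inherit an open-centre rate constant that is too low. Where Fo is only a tenth above Fo′, a 2% increase would remove roughly a fifth of the calculated NPQ.

The plan needs a bench test. He should alternate far-red on and off at his intended settings, viewing first an inert fluorescent standard and then a non-fluorescent blank. Should either change, he can subtract the blank offset and divide far-red readings by the standard's net on/off ratio. If that also levels the trace from a second standard of different brightness, he can adopt it before calculating (Fo/Fo′ − 1) × Fm/Fo.

Substituting the closed-centre value, Fm/Fm′ − 1, is no shortcut. Corrected open-centre NPQ is around two-thirds of it in wild-type Arabidopsis, and that fraction changes with genotype. I recommend going ahead with the bench test added and separate constants for the two states.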